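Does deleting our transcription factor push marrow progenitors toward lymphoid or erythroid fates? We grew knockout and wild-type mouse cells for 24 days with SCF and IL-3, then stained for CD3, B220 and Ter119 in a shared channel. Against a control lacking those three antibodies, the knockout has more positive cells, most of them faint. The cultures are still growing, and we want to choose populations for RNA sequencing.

Restain with heparin alongside Fc block, and gate each genotype above the dim population in its own identically treated isotype tube. Keep the panel complete, replacing each lineage antibody with a control matched for isotype, fluorochrome and concentration.

The reason is that apparent positives equal true positives plus mast cells that cross the gate through nonspecific binding. Mast cells typically dominate by day 24, and omitting antibodies conceals their binding. Thus a difference in mast cell abundance can mimic a lymphoid or erythroid shift. Pursue that shift by sequencing only if it survives the new boundary.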